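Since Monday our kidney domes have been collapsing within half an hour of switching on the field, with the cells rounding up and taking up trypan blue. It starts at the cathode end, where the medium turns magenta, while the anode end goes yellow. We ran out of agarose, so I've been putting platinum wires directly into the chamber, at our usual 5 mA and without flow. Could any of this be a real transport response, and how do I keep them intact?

This is almost certainly electrolysis from the bare wires, and trypan blue uptake means you can't interpret these runs as transport. The cathode generates hydroxide, turning phenol red magenta, while the anode generates acid and chlorine species. Half an hour at 5 mA produces about 90 micromoles of base, enough to overwhelm a few millilitres of medium.

Move the electrodes into separate saline reservoirs and restore the bridges. Bacteriological agar at 2% in PBS works instead of agarose. Failing that, use long, saline-soaked filter paper wicks, covered against drying. Add 20 mM HEPES and slow perfusion if possible, though neither replaces bridges.

Run a cell-free chamber for the full duration and check pH at both ends, then use fresh cultures. If those still die at stable pH, check for heating.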